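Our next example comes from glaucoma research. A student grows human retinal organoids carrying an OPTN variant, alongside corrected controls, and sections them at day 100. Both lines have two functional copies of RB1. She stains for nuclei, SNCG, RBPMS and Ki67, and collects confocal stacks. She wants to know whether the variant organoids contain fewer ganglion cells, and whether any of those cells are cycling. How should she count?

A hasty count that threw out every RXRγ-positive cell as a disguised cone would lose real ganglion cells, because some normally express that protein. Why might anyone restain to do that? In RB1-deficient human organoids, tumor-like cone precursors proliferate and can stain for SNCG. There you need a cone marker in the same cell to avoid calling them dividing neurons.

But both of her lines have working RB1. Their cone precursors leave the cell cycle normally, and the tumor-like population behind that error is absent. Her panel suits her question.

So she counts in the ordinary way. With the genotypes masked, she samples sections systematically, matches SNCG and RBPMS signal to individual nuclei through each stack, and scores Ki67 in those cells. She divides Ki67-positive ganglion cells by all ganglion cells, expecting very few, since these neurons are postmitotic. Then she compares ganglion cell numbers per organoid across independent differentiations. She keeps the ages matched, because even healthy organoids lose ganglion cells over time.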